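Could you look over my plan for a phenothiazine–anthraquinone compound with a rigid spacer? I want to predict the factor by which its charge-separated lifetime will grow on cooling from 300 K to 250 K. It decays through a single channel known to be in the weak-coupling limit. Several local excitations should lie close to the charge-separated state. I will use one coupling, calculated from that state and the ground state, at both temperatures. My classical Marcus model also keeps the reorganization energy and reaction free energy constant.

Keep your coupling and calculate the factor directly. Close-lying excitations would matter if you wanted the lifetime in nanoseconds, since two-state and multistate fragment charge difference can then yield recombination rates orders of magnitude apart. The outcome varies between research groups, so for that purpose you would try both on your compound and extend the state list a little.

Here you are dividing two lifetimes for the same weakly coupled channel. Each is inversely proportional to the same squared coupling, so any error in it drops out exactly.

Find the activation energy from Ea = (λ + ΔG)²/(4λ), using your reorganization energy λ and the signed reaction free energy ΔG. Then evaluate

τ(250 K)/τ(300 K) = √(250/300) exp[(Ea/R)(1/250 − 1/300)].

With energies in joules per mole, use R = 8.314 J mol⁻¹ K⁻¹. Retain the square-root term, which matters most when the barrier is small. Your existing inputs are sufficient, so go ahead and use this ratio as your prediction for the cooling experiment.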